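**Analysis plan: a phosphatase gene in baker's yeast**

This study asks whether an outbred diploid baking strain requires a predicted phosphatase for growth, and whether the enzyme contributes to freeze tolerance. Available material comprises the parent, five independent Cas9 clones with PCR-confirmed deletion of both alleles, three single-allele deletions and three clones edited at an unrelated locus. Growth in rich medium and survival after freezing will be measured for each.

**Prerequisite.** All twelve genomes will be sequenced before phenotypes are interpreted. Concordant nulls are insufficient because editing or selection for survival could produce chromosome-scale loss of heterozygosity (LOH) in each, without affecting the PCR result.

**Primary analysis.** We will identify the parent's heterozygous sites and display each clone's alternate-read fraction (alternate / total) across all chromosomes. Consecutive sites near 0 or 1 will define LOH tracts. Target flanks will be inspected for tracts shorter than a kilobase. Copy number will be calculated per 500 bases as twice the window depth divided by median nuclear depth.

**Comparison.** Tract frequency, boundaries and retained haplotypes will be compared between nulls and controls. Comparable frequencies will implicate the procedure. Null-specific tracts sharing a haplotype will suggest selection, without proving it.

**Decision rules.** We will call the gene dispensable in rich medium only if nulls preserve parental heterozygosity without other suspect changes. If all carry large LOH, we will report viability in those backgrounds alone. Freeze tolerance will then be assessed against matched add-backs, and essentiality by repressing a covering copy in a verified heterozygous background and sequencing survivors.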